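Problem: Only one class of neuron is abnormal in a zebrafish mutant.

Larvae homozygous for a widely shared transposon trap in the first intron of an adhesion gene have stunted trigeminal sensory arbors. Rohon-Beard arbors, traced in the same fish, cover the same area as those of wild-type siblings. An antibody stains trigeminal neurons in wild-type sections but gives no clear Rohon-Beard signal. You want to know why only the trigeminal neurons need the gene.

Possible cause: Both classes may need it. The insertion leaves the coding exons intact, so splicing around the cassette can supply enough protein for one class while a more sensitive class fails badly.

Remedy: Repeat the measurement in a verified germline deletion.

1. Delete essential early coding sequence, and outcross carriers to the trap's background.
2. Intercross heterozygotes, expecting one quarter of the larvae to be null.
3. Confirm protein loss by western blot with a validated antibody. Use the stage you trace, since maternal product can persist.
4. Measure both arbor types in deletion, trap and wild-type larvae of equal age, keeping heterozygotes separate.
5. Assay trap homozygotes for correctly spliced transcript and full-length protein, because phenotypes show leakage only indirectly.

Recheck the negative stain too. Use a tagged allele or single-cell sequencing at several stages, and image entire cells, since sections can miss protein in processes.

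If the trap matches the deletion in both classes, keep using it. Until then, write that no Rohon-Beard defect was detected with this allele.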